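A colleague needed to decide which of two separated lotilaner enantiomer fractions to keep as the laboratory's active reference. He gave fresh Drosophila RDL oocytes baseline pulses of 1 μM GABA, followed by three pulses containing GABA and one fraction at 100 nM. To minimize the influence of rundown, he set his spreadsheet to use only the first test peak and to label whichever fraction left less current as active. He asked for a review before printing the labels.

This rule could swap the labels. Active lotilaner initially boosts the response under these conditions, to roughly 130% of control, whereas its inactive partner leaves it near 100%. The smaller first peak would then belong to the inactive fraction. Lotilaner's inhibition appears from the second pulse, with peaks of roughly 70%.

He should recalculate all three pulses individually, taking 100 × test / last control for peaks and likewise for end currents. The active fraction should show sustained later inhibition, while the inactive one should remain within about 10% of control throughout. Any repeats need unexposed cells, GABA around EC10 or below, and five baseline pulses lasting 30 seconds at one-minute intervals. Fipronil provides a useful comparison because it does inhibit the first response.

The early boost is variable and thinly documented, so it should not decide identity alone. Before labeling, he should check chiral purity and compare potency in separate oocytes, using about 75 seconds of preincubation per concentration and GABA near EC50.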